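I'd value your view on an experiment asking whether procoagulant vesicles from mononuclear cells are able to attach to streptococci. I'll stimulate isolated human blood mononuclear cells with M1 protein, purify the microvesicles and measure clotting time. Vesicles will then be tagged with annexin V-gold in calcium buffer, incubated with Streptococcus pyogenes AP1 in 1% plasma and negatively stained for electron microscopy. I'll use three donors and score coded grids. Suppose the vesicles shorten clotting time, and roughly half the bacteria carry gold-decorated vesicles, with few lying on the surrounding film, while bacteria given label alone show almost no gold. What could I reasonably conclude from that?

A shed vesicle exposes phosphatidylserine, picks up annexin V-gold and keeps it only while calcium is available. Transfer into citrated plasma could therefore strip the label. However, 1% plasma contributes roughly 0.2 mM citrate against the usual 2.5 mM calcium, so the label should stay on with calcium buffer as the diluent. The decorated vesicles on the grids bear this out.

The vesicle next meets bacteria and is dried onto a film, where it might land beside a cell by chance or be caught in fibrin. Chance deposition sufficient to decorate half the bacteria should also leave many vesicles on the film, which is nearly clear. Fibrin trapping is unlikely because the clotting factors are diluted a hundredfold, annexin hinders their assembly, and a mesh would show in negative stain. The label-only control also argues against gold simply sticking to bacteria.

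The reasonable conclusion is that M1-stimulated mononuclear cells yield a procoagulant vesicle preparation, and that phosphatidylserine-positive vesicles from it can attach to AP1 in dilute plasma. Attachment may be direct or bridged by a plasma protein such as fibrinogen. Because clotting was measured before labelling, activity on the bacterial surface remains a separate question.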